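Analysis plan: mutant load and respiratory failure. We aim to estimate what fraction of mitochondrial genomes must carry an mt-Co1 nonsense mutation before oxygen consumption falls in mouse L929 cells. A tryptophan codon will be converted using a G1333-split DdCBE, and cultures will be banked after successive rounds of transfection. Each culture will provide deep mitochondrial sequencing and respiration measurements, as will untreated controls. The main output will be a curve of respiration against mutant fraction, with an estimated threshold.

The curve requires high mutant loads without other mitochondrial damage. An arbitrarily oriented editor may edit too weakly to reach the threshold, while off-target mutations accumulating over rounds could shift it. We will therefore qualify the editor first.

1. We will confirm that the target cytosine follows a thymine. For a Co1 tryptophan stop, it lies on the noncoding, heavy strand.

2. We will design two TALEs per side, giving 14–20 base pair spacers with the target central and few other editable cytosines.

3. The key assignment is G1333-C on the light-strand TALE, opposite the target, and G1333-N on the heavy-strand TALE, because orientation influences which strand is edited. Each monomer will comprise, from its N terminus, a mitochondrial targeting signal, TALE, deaminase half and uracil glycosylase inhibitor.

4. Since support comes from one mouse line, we will compare the reciprocal orientation in sorted cells after a week. All four TALE pairings in the better orientation will then undergo whole-mtDNA sequencing, with penalties for off-target sites above 5% heteroplasmy.

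5. We will divide mean cytosine-to-thymine frequency at non-target positions by the untreated value. A ratio near one indicates background.

6. If the ratio is high, we will lower expression by inserting a hammerhead ribozyme between the stop codon and polyadenylation signal, joining the monomers with T2A, or both. We will then remeasure the ratio and on-target editing. Cloning both halves together may require bacterially expressed DddIA.

7. A good pair can edit roughly half the genomes in one round, so we will allow about four rounds to approach homoplasmy, and more if reduced expression slows editing. Every banked culture will be resequenced.

8. We will fit respiration against measured stop heteroplasmy and report the threshold with its uncertainty, repeating the fit without cultures whose off-target editing clearly exceeds background.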